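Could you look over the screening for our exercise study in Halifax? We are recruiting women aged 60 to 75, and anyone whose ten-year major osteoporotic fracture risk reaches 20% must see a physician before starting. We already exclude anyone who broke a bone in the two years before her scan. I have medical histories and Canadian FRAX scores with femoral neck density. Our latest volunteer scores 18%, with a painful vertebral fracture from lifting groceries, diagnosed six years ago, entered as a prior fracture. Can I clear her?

Send her to the physician, because her adjusted risk is 18% × 1.3 = 23.4%. FRAX treats all prior fracture histories alike, and it understates risk after clinical vertebral or multiple fractures even when it knows the bone density.

For each volunteer, tally separate low-trauma fractures that were clinically diagnosed, ignoring skull, neck, hand, ankle and foot injuries. Answer "yes" to prior fracture if any remain, then use the first rule that fits.

- With at least two, multiply major fracture risk by 1.3 and hip risk by 1.7, whether or not the spine was involved.
- With one clinical vertebral fracture, multiply major fracture risk alone by 1.3.
- Otherwise, including after a lone hip fracture, keep both scores.

Apply your cutoff afterward, and save both versions for a sensitivity analysis. The factors come mainly from women referred for scanning and lack external validation, so they may fit volunteers less well. They are not established for silent vertebral fractures discovered on imaging.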